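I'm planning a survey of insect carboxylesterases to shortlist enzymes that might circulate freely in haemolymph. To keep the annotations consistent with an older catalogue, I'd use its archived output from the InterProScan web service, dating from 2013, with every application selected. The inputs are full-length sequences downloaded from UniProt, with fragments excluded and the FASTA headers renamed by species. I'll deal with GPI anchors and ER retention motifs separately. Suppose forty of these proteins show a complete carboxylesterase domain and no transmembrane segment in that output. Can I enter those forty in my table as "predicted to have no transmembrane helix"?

Your entry would mean that a predictor examined each sequence and found no helix. Truncation is unlikely to have hidden an anchor, since you excluded fragments, and you are treating GPI anchors and ER retention separately. The age of the software is not a serious objection either: TMHMM was available through InterProScan then and is good at finding ordinary membrane anchors. It sometimes mistakes signal peptides for helices, but that would cost you secreted candidates without invalidating these forty.

The harder question is whether selecting every application meant that every application ran. InterProScan saves time by returning precalculated matches for sequences it recognises. Recognition uses a checksum of the sequence, so renaming the headers would not prevent it, and unaltered UniProt entries are just the inputs likely to take that route. My recollection, which I cannot confirm for your version, is that the stored results in some older releases covered the member database signatures but omitted TMHMM and SignalP. If so, a known membrane protein could come back with a complete carboxylesterase domain and no transmembrane segment, while a nearly identical new sequence would be analysed afresh and show its helix.

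The domain hit cannot distinguish these cases, because it appears by either route, and an output listing only hits looks the same for a negative prediction as for a missing one. Helices elsewhere in the archive would reassure you only if those proteins had taken the same route.

The concern rests on my memory of the service, but it leaves a real risk that some of your blanks were never tested, and settling it takes minutes. Don't enter the label from the archive alone. Keep the archived domain annotations, run the forty sequences directly through Phobius, which distinguishes signal peptides from membrane helices, and fill in the transmembrane column from that result.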